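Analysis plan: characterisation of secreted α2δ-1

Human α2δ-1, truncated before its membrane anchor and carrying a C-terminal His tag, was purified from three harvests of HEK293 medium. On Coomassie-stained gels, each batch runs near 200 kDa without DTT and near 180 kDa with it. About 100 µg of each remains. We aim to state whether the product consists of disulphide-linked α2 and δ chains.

We will first test whether the reduced main species keeps its C-terminus and its mass. Each batch will undergo anti-His blotting and intact MALDI-TOF, with and without DTT. Cleavage predicts loss of the tag and about 11 kDa plus glycans. Retention of both will be reported as mostly uncleaved, even alongside a faint 25 kDa band. If the methods conflict, we will repeat the reduction under denaturing conditions. The gel shift will not count as evidence, because this kind of construct can run about 20 kDa lower after reduction while remaining one chain.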